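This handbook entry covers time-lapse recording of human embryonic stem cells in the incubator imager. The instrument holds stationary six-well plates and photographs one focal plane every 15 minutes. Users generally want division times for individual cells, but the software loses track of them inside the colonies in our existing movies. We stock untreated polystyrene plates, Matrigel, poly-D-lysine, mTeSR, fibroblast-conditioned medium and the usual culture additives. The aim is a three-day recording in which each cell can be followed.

1. Pair untreated plates with fibroblast-conditioned medium and continuous 10 µM Y-27632. Blocking ROCK relaxes the myosin II-dependent junctions that bind colonies, and this combination lets cells attach to otherwise unpromising plastic.
2. Make no casual substitutions. Matrigel, the obvious choice for imaging, preserves colonies at this dose. Cells in mTeSR need poly-D-lysine to attach to these plates, and they cluster more readily there.
3. Dissociate with trypsin-EDTA and plate about 10,000 cells/cm². Passage every 3–4 days, since crowding brings clusters.
4. Set the focus at the well floor, where compact cells with large nuclei should be evident by days 2–3.
5. Validate a spare well, because this behavior has had little independent confirmation. Stain for Oct3/4 and E-cadherin, and find the proportion of Oct3/4-positive cells with linear E-cadherin between neighbors. It should fall well below that of a colony control.
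6. Verify Nanog expression, three-germ-layer potential and colony recovery on inhibitor-free Matrigel, since shape cannot establish identity. Run a fresh pilot for induced pluripotent cells or ultra-low-attachment plates, which may behave differently.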